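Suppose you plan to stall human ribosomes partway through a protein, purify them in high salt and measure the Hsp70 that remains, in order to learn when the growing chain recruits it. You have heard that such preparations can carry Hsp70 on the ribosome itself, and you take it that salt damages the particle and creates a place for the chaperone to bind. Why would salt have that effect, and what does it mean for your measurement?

The effect is better understood than its cause. After high-salt purification, human ribosomes stalled on firefly luciferase have lost most of their 40S subunits and retain roughly one Hsp70 for every five 60S, whatever the chain length. That Hsp70 crosslinks to eL24, far from the exit tunnel, and shows no detectable links to the chain. Removal of the 40S might loosen part of eL24 enough for Hsp70 to grip it as a substrate, but the chaperone could also have been there before the salt was added. You therefore cannot count on a gentler wash to remove it.

Abundance alone cannot separate this pool from cotranslational binding. Other chains and protocols may behave differently, so locate the chaperone in your own material.

Begin with the control. Wash chain-free 60S exactly as you wash the samples, and immunoblot them beside a short-chain complex, a long-chain complex and intact 80S. Probe for Hsp70 and one protein from each subunit. Comparable Hsp70 per 60S with and without a chain points to background.

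One reasonable way to follow up has three stages. First, identify the particle by mass spectrometry, dividing each protein's intensity-based absolute quantification (iBAQ) value by the large-subunit mean. The chain should be near one, and small-subunit proteins should be inspected separately. Second, compare occupancy across identically purified lengths that span unfolded and folded states. If the 40S is gone, eIF6, which binds free 60S, provides a chain-independent comparison. Third, crosslink 0.4 μM complexes with 1 mM DSBU for one hour at 25 °C in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium acetate and 1 mM DTT. Search the spectra against all ribosomal proteins, co-purifying factors and the chain, and map both ends of every link. A lack of Hsp70–chain links carries weight only if the chain crosslinks elsewhere, for example to uL29.

Assign your Hsp70 to the chain on positive evidence, such as length dependence with direct links. If its level is flat and its contacts are all ribosomal, report it as probable background.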